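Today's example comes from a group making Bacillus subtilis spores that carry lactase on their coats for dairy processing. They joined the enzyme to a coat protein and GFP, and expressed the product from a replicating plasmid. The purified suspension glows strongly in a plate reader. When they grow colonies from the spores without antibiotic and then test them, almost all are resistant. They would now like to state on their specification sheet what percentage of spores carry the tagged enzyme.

Notice that the fusion sits on a replicating plasmid. Such constructs can leave many spores dark even above 99% marker retention, because resistance does not demonstrate expression, assembly or attachment. Pick a few hundred spores in brightfield, score their fluorescence against untagged spores, and divide the positives by the total. For consistent labeling, integrate one copy at the amylase locus, which tends to give dimmer spores with over 90% labeled. That expectation comes from exosporium proteins in one species, so count both versions of this coat fusion before writing the specification.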